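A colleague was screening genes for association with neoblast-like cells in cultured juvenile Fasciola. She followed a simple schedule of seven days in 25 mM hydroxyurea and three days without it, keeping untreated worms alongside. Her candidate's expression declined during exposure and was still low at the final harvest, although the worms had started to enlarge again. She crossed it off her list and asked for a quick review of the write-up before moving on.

Most people would look first for a fall followed by a rebound, as she did. That test assumes that proliferation restarts. After this regimen, growth can resume while EdU-positive nuclei remain several times scarcer than in untreated worms. Continued low expression is therefore what a neoblast gene would be predicted to show, and the rejection is premature.

She should measure nanos and argonaute in both harvests and repeat the culture, changing the drug daily and giving separate worms a final 24-hour EdU pulse at each stage. Each value should be divided by its age-matched control. If the candidate stays low together with EdU and the markers, it should go forward to a serum-withdrawal check and in situ co-localisation. If they recover and it does not, her rejection stands.

Support for the lack of recovery is narrow, and neither cell death nor permanent loss is established. To use rebound as a criterion, she must first pilot lower doses, shorter exposures or longer washouts and show that labelling falls and returns.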